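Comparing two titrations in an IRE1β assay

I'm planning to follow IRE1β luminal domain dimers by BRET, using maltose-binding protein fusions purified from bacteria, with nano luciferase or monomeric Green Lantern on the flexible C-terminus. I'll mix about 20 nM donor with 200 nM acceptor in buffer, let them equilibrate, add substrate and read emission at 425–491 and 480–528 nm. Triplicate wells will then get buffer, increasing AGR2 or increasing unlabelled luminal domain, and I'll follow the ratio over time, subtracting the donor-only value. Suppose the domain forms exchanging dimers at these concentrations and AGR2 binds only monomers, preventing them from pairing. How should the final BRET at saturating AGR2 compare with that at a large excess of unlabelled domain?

Your two titrations leave the donor in different states. With saturating AGR2 it sits in an AGR2-bound monomer, whereas with excess unlabelled domain it sits mostly in a dimer with a dark partner. Neither has an acceptor beside it, so the question is whether any remaining signal differs between them.

Donor-only subtraction removes luciferase bleed-through, which is substantial with these windows, but leaves any background that depends on the acceptor. At 200 nM, though, acceptors are roughly 200 nm apart, while transfer requires about 10 nm or less, so random encounters contribute almost nothing. Reabsorption should involve roughly 1% of the light or less at ordinary well depths, and it is the same in both titrations. The tags would need an affinity around the low micromolar range or tighter to pair appreciably, which is unlikely for nano luciferase, maltose-binding protein and a monomeric fluorescent protein.

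Substrate depletion will dim the wells while the dimers exchange, but it dims both channels together and cancels in the ratio as long as counts stay well above background. Your buffer wells cover dilution and drift.

The one small asymmetry is that competition approaches its limit gradually. With 10 µM unlabelled domain, for example, about 2% of the donor's potential partners still carry an acceptor. The higher total concentration also favours dimerisation, so the residual could be a few percent of the starting signal, or somewhat more if dimers were initially scarce. The excess therefore needs to be large relative to both the acceptor concentration and the dimer dissociation constant.

You should see both titrations fall to essentially the same final BRET, close to zero after donor-only subtraction, while the buffer wells stay high. The unlabelled-domain plateau is thus a fair reference for complete loss of donor–acceptor dimers, and saturating AGR2 should reach it.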